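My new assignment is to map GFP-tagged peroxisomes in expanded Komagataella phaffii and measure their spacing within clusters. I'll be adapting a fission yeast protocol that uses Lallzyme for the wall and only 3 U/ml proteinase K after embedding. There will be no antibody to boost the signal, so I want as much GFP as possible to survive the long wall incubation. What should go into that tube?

Most people would reach for PMSF. Yet with so little proteinase K, that leaves fission yeast distorted or underexpanded; Lallzyme's stray protease seems to provide some of the required digestion. Similar behavior in Komagataella would wreck my spacing measurements.

I'll leave Lallzyme uninhibited and compare 3 U/ml proteinase K, by assayed activity, with higher doses on one fixed batch, retitrating whenever wall treatment changes. For brightness, I'll skip detergent before wall digestion, then try 0.05% fresh glutathione during gelation. I'll map peroxisomes in the brightest condition that swells evenly.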